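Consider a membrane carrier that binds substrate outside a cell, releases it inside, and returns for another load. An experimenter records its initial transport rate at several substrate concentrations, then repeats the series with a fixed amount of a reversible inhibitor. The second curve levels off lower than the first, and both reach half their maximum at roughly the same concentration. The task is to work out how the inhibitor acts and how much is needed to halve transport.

Begin with where the carrier spends its time. Suppose it rests facing outward and its return step is slowest. Adding substrate then shifts it inward, strengthening any inhibitor that prefers that orientation.

Let Kic and Kiu be the apparent inhibition constants without substrate and at saturation. Relating these to individual state affinities requires a full cycle model. The rate is:

v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}

Setting v to half its uninhibited value and defining θ = [S]/(KM + [S]) gives:

1/IC50 = (1 − θ)/Kic + θ/Kiu

The same rate law leaves a fraction f = 1/(1 + [I]/Kiu) of Vmax, so:

KM(inhibited)/KM(control) = f + (1 − f)Kiu/Kic

Now suppose Kiu = Kic/4 and f = 0.5. KM falls only to about 0.6 of control, easily lost in fitting error. Yet IC50 falls threefold between KM/20 and 5KM. A seemingly constant KM therefore cannot establish constant potency, and the procedure follows.

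1. Above all, determine IC50 from full, parallel curves at KM/20, KM, and 5KM, holding uptake linear and preincubation consistent with the saturation series.

2. Form the low-to-high IC50 ratio with its confidence interval. The equation yields about 0.2 when only Kic contributes (competitive), 1 when the constants are equal (pure noncompetitive), and nearly 20 when only Kiu contributes (uncompetitive). Other values imply mixed inhibition.

3. Fit both constants to the IC50 values.

4. Compare predicted and observed KM. An interval containing both the prediction and the control value is uninformative, while one excluding the prediction calls for checking equilibration and protocols.

5. Probe conformation separately through radioligand displacement in sodium and potassium. Where potassium turns the carrier inward, outward-preferring inhibitors weaken, uncompetitive ones strengthen, and mixed ones may stay level.

6. Examine reciprocal radioligand binding versus inhibitor at several substrate concentrations. Parallel lines signify mutual exclusion, which uncompetitive transport inhibition permits because substrate need only populate the preferred state.

Experimental support is narrow, and other slow steps, changed ion gradients, or irreversible binding can defeat the argument. Without step 1, conclude only that inhibition is apparently noncompetitive and may strengthen severalfold at high substrate.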